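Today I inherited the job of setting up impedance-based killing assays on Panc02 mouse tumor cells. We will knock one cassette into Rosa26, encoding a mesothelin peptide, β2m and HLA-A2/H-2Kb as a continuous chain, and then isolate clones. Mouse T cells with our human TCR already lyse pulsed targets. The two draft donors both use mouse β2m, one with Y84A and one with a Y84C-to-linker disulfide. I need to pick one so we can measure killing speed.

I will pick neither, because both can leave this chimera invisible to a functional TCR, and I could spend weeks cloning cells that are never killed. My donor will encode human β2m, a cysteine-free peptide linker and a heavy chain that retains Y84 and carries H74L. That combination has the best support, though the evidence is slim and nobody can yet credit any single change. Ahead of the knock-in, I will express it transiently and require a T-cell response above an irrelevant-peptide counterpart, with pulsed targets confirming that the effectors work.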